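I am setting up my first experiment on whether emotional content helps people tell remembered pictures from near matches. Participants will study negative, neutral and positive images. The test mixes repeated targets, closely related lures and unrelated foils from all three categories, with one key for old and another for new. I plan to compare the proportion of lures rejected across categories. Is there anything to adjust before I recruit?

Add a third key, "similar," and tell everyone in identical words that it means resembling a studied picture. With two keys, someone who fails to retrieve the original earns the same credit as someone who recalls it and detects the difference.

Compare categories within participants on P(similar | lure) − P(similar | foil), using each category's own foils. Keep P(new | lure) − P(new | target) as a secondary description that includes retrieval failures. The choice can decide your conclusion, because neutral images can lead on "new" answers yet come last on "similar" answers.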